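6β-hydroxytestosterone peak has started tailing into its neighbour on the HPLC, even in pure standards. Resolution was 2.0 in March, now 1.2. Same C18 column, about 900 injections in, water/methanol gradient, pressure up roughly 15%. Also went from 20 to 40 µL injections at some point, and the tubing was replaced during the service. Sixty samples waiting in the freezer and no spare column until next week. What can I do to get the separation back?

My first suspect is the 40 µL injection, especially if your diluent contains more methanol than the starting gradient. Run a standard after each of these steps.

1. Inject 20 µL again. If resolution returns, stay there, or reconstitute in starting mobile phase, which should let you use 40 µL.
2. Check the replaced tubing. A wider bore or badly seated fitting adds dead volume and usually affects every peak. Remake the connections, especially after the column, with short, fully seated 0.13 to 0.18 mm bore tubing.
3. Clean the column, since the pressure rise suggests some fouling. Replace any guard or inline filter, disconnect the detector, and wash with 20 column volumes each of 10% methanol, methanol and isopropanol, slowing the flow for isopropanol. Backflush if the manufacturer allows it, then re-equilibrate.
4. If it still tails, the column is probably worn. Start with about five percentage points less methanol and halve the gradient slope around the pair.

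Once resolution reaches at least 1.5, recalibrate under the final conditions and run the samples, centrifuged first, with a check standard every ten injections. If you can't get there, leave them frozen for the new column. Another week is unlikely to hurt them, whereas integrating overlapping peaks will bias your results.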